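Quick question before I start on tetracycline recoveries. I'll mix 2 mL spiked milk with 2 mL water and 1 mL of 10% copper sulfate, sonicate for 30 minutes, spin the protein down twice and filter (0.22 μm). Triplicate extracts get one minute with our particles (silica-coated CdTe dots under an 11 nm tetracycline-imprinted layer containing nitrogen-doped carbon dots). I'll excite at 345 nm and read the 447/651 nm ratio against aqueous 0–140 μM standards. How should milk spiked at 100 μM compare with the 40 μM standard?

I wouldn't expect them to match, even with complete extraction, because the copper sulfate is likely to distort the reading badly.

Your dilution is right: 2 mL of 100 µM milk in 5 mL total gives a nominal 40 µM. But the extract contains metal ions that the standard lacks. My first thought is milk's calcium and sodium, each at roughly 10 mM or less after dilution. Neither is an efficient quencher, though calcium can bind some tetracycline, so they wouldn't be my main concern.

The copper is another matter. You finish with 2% copper sulfate, roughly 80 mM if it's the pentahydrate, or about 2,000 copper ions per tetracycline. Some leaves with the curd, but roughly 70 mg of protein plus the milk's phosphate can't remove 400 µmol of copper. Most will remain dissolved and pass straight through the filter.

Copper(II) commonly quenches nitrogen-doped carbon dots at micromolar concentrations, and yours sit in a thin, accessible layer. It also strongly quenches CdTe wherever the silica lets it through, and at this concentration it absorbs some of the red emission. On top of that, it complexes tetracycline and acidifies the extract, changing how the drug binds the imprinted sites. Taking a ratio won't cancel effects that differ between the two colours.

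If blue quenching dominates, the ratio will fall below the standard's and recovery will look too high. Loss of red signal or weaker drug binding would push the other way, so I can't promise the direction.

I'd precipitate with acetonitrile instead, evaporate it, reconstitute in the same buffer as the standards, and calibrate in blank milk extract. Comparing milk spiked before and after extraction will then give the real recovery. To see the copper effect first, take plain water through your current preparation and read it against your zero standard.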